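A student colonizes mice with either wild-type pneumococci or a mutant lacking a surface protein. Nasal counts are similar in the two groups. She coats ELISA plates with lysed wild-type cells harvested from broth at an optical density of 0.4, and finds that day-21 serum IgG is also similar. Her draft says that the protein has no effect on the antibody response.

**Why is her conclusion premature?** Carriage antibodies arise against bacteria living in biofilms. Broth cells make a different mix of proteins, so their lysate can understate the response and mask a difference.

**What should she do next?** She should retest all sera, alongside naive controls, on wild-type biofilm and broth lysates, lysed identically and coated at equal protein concentrations. Evidence for the effect is narrow, so she must measure the gap herself.

**What must she verify beforehand?** Crystal violet staining should show that her coating strain forms substantial biofilm. Otherwise, she can expect little added signal.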